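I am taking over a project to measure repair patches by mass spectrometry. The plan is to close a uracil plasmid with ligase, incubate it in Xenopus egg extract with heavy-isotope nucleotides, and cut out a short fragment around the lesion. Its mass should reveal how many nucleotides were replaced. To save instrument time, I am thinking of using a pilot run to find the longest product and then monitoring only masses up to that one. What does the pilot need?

The pilot needs two topologies. However accurate the spectrometer is, it can only weigh patches that the extract makes, and my ligated circle will be relaxed. In egg extract, a uracil substrate can stop at two nucleotides when relaxed yet exceed two in roughly two-thirds of repairs when negatively supercoiled. Supercoiling presumably influences protein assembly ahead of incision. A mass window chosen from relaxed DNA could build a false limit into every later run.

I will split the ligation and incubate 150 µg, at about 1.5 µg/µl, with 0.5 µl of Supercoil-It HS gyrase in 1× buffer for three hours at 37°C. The remainder gets a mock incubation. After phenol-chloroform extraction and precipitation, I will verify both on a chloroquine gel. Replicate reactions will each contain 150 nM plasmid and 1.5 µg/µl extract protein, and I will check for complete repair after an hour.

Since many patches may reach seven nucleotides or more, I will excise a fragment extending well past that, scan broadly, and choose the window only after seeing both forms.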